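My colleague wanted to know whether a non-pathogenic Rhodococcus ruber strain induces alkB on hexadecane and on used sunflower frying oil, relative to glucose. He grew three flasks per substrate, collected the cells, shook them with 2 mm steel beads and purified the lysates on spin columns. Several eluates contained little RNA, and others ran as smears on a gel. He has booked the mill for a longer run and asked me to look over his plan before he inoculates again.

He should replace the milling with a strong lysozyme digestion. Steel beads probably shear the RNA they release, so more beating is unlikely to help. Despite its waxy envelope, Rhodococcus opens reliably with enough enzyme. I recommend this sequence.

1. Pilot the procedure below on all three substrates and record the usable fraction, p. Surface hydrophobicity is a poor guide to success. With independent failures, four flasks supply at least three good preparations with probability p⁴ + 4p³(1 − p), or about 95% at p = 0.9. If p is nearer 0.8, grow five.
2. Collect roughly 10 mg of wet biomass per flask and draw off all the liquid.
3. Wash dense frying-oil aggregates with 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl. Soft hexadecane clumps can skip this.
4. Suspend the cells in 100 µL of 40 mg/mL lysozyme and hold them at 37 °C for a full hour. This change matters most. A few minutes at a customary low dose may achieve nothing, and SDS is unnecessary.
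5. Add the column kit's lysis buffer and continue as directed. Nearly all preparations should be intact, but he should not expect that if he finishes with TRIzol.
6. Digest with DNase and run controls without reverse transcriptase, as considerable DNA can come through.
7. Look for one to several hundred ng/µL in 50 µL, with A260/280 above 1.8 and A260/230 of at least 2.0. The 23S band should be distinct and about 1.4–1.5 times as bright as the 16S. A smear, or a ratio of 1 or below, points to degradation.

Support for this procedure is limited to one laboratory, one kit and gel assessment, which makes his pilot worthwhile. Strong induction should remain visible, but transcripts might shift during the warm hour. Before interpreting a modest or fleeting response, he should compare with cells stabilized at collection.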